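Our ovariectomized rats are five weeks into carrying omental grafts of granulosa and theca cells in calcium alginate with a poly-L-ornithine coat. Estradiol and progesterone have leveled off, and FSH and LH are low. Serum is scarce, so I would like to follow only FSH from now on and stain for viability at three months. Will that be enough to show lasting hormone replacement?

You could end up reporting full replacement while estradiol was fading. It can drop from around day 40-60 even though FSH and LH stay low, progesterone holds, and capsules remain intact with live cells and little fibrosis. Some laboratories see sustained output with calcium, for unknown reasons, so spend your serum on weekly estradiol through day 90. If it alone falls, suspect the gel before luteinization. Stain explants for mineral with von Kossa, and compare calcium with strontium crosslinking next time. Strontium may prevent both calcification and the decline, although the evidence is thin.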